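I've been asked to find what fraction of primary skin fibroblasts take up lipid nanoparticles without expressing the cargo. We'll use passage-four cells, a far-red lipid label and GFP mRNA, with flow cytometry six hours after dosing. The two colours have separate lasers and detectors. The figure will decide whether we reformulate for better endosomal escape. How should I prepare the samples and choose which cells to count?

The obvious worry is particle fluorescence spilling into GFP, but such distant colours on separate lasers should barely interfere.

What matters more is that I'm counting non-responders to something potentially harmful. An injured cell can retain what it took in while doing nothing with it, so lenient selection inflates apparent failure. If the particles injure my fibroblasts, we might pursue stronger escape when we need gentler delivery.

In cancer lines, lipid nanoparticles can produce a damaged, low-forward-scatter population within hours, with near-normal uptake and almost no expression. In HeLa cells, eFluor 450 can overlook about half of it, while propidium iodide (PI) and Annexin V reveal essentially all. For fibroblasts, that is only a suspicion.

To settle it, I'll compare treated and untreated scatter, and split treated samples between a fixable dye and PI/Annexin V. The latter aliquot stays unfixed, gets 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for twenty minutes in the dark, and runs diluted but unwashed. I'll back-gate the particle-positive, GFP-negative cells, count only unstained ones in the main population as escape candidates, and report the damaged fraction separately.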